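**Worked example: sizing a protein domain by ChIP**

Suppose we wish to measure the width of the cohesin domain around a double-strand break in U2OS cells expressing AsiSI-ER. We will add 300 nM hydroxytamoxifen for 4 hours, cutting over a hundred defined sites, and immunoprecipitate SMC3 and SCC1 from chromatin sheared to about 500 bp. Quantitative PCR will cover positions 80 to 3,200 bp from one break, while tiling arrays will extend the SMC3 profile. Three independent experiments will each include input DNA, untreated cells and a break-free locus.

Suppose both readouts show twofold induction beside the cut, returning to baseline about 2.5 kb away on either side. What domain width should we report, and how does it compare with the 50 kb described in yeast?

Let's walk through what each step could do to the width. Hydroxytamoxifen at 300 nM should do little in U2OS cells beyond sending the enzyme into the nucleus, but that makes over a hundred breaks. Could we run out of cohesin or its loader? A nucleus holds roughly a hundred thousand cohesin complexes, with a substantial fraction exchanging. Even ten extra per break would take only about 1%, and loaders are reused. We would need hundreds per break to strain the supply, which is hard to square with twofold enrichment.

Next, formaldehyde captures nearby contacts and shearing blurs positions. Both tend to broaden a peak, and 500 bp fragments cannot make 50 kb look like 5 kb. Cutting and resection can remove template near the ends, but input normalisation accounts for that. Antibody and bead background is addressed by the untreated cells and break-free locus, while the arrays show that we haven't simply run out of primers.

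So we report a domain about 5 kb wide, or 2.5 kb on each side, with twofold enrichment beside the cut at four hours. That is roughly tenfold narrower than the 50 kb yeast domain, indicating much more local recruitment in this system.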